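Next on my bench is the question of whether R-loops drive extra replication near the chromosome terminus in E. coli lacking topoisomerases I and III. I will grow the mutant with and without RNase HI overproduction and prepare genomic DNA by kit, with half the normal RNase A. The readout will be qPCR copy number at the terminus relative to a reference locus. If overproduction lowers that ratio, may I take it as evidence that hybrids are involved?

These strains and this extraction remind me of a problem with S9.6 blots. Double-stranded RNA can get through a reduced RNase A step and bind the antibody, particularly in the mutant without extra RNase HI. On such a blot, rescue can't tell me whether the lost signal was hybrid or RNA, and I would need RNase III digestion with a paired RNase H control.

My measurement, however, is DNA copy number. There is no antibody to cross-react, and with no reverse transcription step, leftover RNA won't be counted as copies of the terminus. An RNase III digest would solve nothing here.

The ordinary reasoning holds. RNase HI degrades the RNA in hybrids, so if overproducing it reduces the excess terminus DNA, I have good evidence that hybrids contribute to that excess.

I'll grow independent cultures under matched conditions, use an empty vector as the control, check primer efficiencies and calculate the terminus-to-reference ratio for each culture. I'll run the qPCR on the kit DNA as it is and interpret a reproducible rescue as support for hybrid involvement.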